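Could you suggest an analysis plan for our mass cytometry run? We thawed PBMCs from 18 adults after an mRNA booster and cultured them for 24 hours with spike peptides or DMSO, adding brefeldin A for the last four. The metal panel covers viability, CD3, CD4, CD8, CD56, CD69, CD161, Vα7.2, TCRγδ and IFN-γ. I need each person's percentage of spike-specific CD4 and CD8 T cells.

Most people would gate CD3, split by CD4 and CD8, and subtract the DMSO value from the IFN-γ+ percentage. That overcounts on any instrument, because the error arises in the culture. Over 24 hours, IFN-γ from spike-specific cells triggers MAIT, γδ and NK cells, which can become most of the producers. DMSO wells lack that trigger, so subtraction leaves the excess in place. Requiring CD69 also fails, since bystanders upregulate it.

Your panel already has what you need:

1. Select live, single CD3+ cells to remove NK cells.
2. Remove TCRγδ+ cells.
3. Remove Vα7.2+CD161-high MAIT cells. This matters most for your CD8 result, since most MAIT cells carry CD8.
4. Gate CD4 and CD8 on what remains, and calculate the IFN-γ+ percentage within each.
5. Subtract the identically gated DMSO value.

Check that MAIT frequencies agree between paired wells, because cells that lose markers on activation could escape removal. For your next run, stimulate for about eight hours, when bystanders have contributed little.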